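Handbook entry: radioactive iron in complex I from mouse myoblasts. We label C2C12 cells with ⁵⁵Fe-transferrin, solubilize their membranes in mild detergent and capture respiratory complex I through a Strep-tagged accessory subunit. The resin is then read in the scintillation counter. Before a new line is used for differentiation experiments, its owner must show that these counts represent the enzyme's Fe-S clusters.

1. Validate by silencing the subunits that hold the clusters. Silencing ISCU2 triggers iron uptake and mitochondrial iron deposits, which can contaminate the resin and raise counts while clusters disappear.
2. Cover every cluster, since any left behind still contributes. Here that means NDUFV1, NDUFV2, NDUFS1, NDUFS7 and NDUFS8.
3. Include non-targeting siRNA, and define background with an unrelated mitochondrial protein bearing the Strep tag.
4. Transfect twice, three days apart. Add label on day three, induce any inducible bait on day four and collect on day six.
5. Confirm that lysate ⁵⁵Fe per milligram of protein is comparable throughout. Unequal iron loading invalidates the comparison.
6. Express resin counts per milligram of input. A specific signal starts above background and drops toward it.
7. Blot for bait and partners, because losing these subunits also disrupts assembly.

Experience differs between labs, and the resin artifact may not occur with complex I. Anyone wishing to use ISCU2 knockdown must first test its effect on lysate iron and control-resin counts.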